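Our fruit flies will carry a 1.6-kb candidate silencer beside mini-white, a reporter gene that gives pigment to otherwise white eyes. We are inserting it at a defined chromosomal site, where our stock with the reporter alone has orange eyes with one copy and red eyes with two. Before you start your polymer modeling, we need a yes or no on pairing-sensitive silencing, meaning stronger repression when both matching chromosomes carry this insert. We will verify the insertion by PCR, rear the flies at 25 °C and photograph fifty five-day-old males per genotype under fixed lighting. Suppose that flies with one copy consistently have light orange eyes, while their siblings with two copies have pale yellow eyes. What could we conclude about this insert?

A second copy of mini-white should add pigment if each copy works independently, just as your reporter-only stock goes from orange to red. Even a silencer that halved each copy's output would leave two-copy flies darker than their one-copy siblings. Yours would be paler, so two copies together would produce less than one alone. Each copy must therefore be repressed considerably more when its partner is present.

The chromosomal neighborhood can influence mini-white, and making an insertion homozygous can disrupt a local gene. However, your reporter-only control occupies the same site and darkens normally, so neither the location nor the reporter alone explains the reversal. An unrelated recessive eye color mutation would have to be linked to the insert to track it consistently among siblings, which is a remote possibility.

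Pigment also varies with age, sex and temperature, but you have fixed all three, along with the lighting. Photographs are imperfect measures of pigment quantity, yet your inference needs only the direction of the difference. A consistent shift from light orange to pale yellow across fifty males per genotype is well beyond plausible sampling noise.

You might wonder whether the copies must physically touch, since eye color does not measure contact. That bears on the mechanism, whereas you have defined the question as stronger repression when both matching chromosomes carry the insert, and your comparison tests that directly.

So the answer would be yes, with high confidence. The 1.6-kb insert confers pairing-sensitive silencing on mini-white at this site under your rearing conditions, and you can go ahead as planned.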